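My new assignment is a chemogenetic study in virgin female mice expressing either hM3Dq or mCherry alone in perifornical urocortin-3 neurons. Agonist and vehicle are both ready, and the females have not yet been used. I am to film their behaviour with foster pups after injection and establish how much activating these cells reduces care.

Most people would start with a crossover, giving half the mice vehicle first. But those mice would meet pups with the neurons unstimulated, and one such encounter can establish parenting that activation no longer overrides. Using a drug in place of light does nothing to prevent that learning, so I could dilute a real effect. An initial vehicle baseline would expose everyone.

I will keep the females pup-naive, practise handling and injections without pups, and give agonist, vehicle, agonist. The mCherry mice get the same sequence. The drug must be active at first contact, and the fixed gaps must allow it to wash out. Each test will last five minutes from snout contact, ending immediately at any bite.

I will test the group-by-session interaction, expecting controls to improve and the hM3Dq deficit to show mainly at the second agonist session. I will compare groups on the vehicle day for lingering suppression. The evidence is limited and comes from optogenetics, so I will pilot both starting orders if numbers permit.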